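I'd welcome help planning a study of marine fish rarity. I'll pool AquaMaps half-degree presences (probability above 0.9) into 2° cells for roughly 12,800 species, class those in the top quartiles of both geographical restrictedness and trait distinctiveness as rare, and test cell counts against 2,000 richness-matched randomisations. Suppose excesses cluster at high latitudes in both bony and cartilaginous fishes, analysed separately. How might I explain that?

An excess over richness-matched randomisations means that a cell holds a larger share of restricted, distinctive species than the pool from which it was drawn. The tropics could still hold more rare species in absolute terms.

One concern is that the 0.9 cutoff trims ranges to core habitat, making species look more restricted. Because both fish groups share the modelling method, their agreement would not exclude this. However, restrictedness is ranked, so general shrinkage changes little. To create the pattern, the cutoff would have to push many distinctive, high-latitude species across the quartile boundary while sparing tropical ones. AquaMaps gives full suitability across a broad central part of each species' environmental envelope, so widespread species generally remain widespread. Some borderline species will change class, but a wholesale latitudinal shift is unlikely. Repeating the analysis at 0.5 and 0.7 would show this cheaply.

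Cell area also varies, since a 2° cell at 60° covers about half the area of an equatorial one. If restrictedness is based on occupied cells, however, a high-latitude species looks more widespread than a tropical species with an equal range area. That works against the supposed result.

The likeliest reading is therefore a real biogeographical pattern in the modelled assemblages. Tropical richness is packed with species sharing similar traits, so many small-ranged tropical fishes fail the distinctiveness criterion. Cold, seasonal seas hold fewer species and favour combinations of slow growth, late maturity, size and depth use that lie far from the global norm, while thermal barriers and isolated shelves confine their ranges. Agreement between bony and cartilaginous fishes suggests shared environmental pressures, although it does not establish the mechanism. Identifying the traits and families driving each cluster would help separate repeated adaptation from regional radiations such as the Antarctic notothenioids.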